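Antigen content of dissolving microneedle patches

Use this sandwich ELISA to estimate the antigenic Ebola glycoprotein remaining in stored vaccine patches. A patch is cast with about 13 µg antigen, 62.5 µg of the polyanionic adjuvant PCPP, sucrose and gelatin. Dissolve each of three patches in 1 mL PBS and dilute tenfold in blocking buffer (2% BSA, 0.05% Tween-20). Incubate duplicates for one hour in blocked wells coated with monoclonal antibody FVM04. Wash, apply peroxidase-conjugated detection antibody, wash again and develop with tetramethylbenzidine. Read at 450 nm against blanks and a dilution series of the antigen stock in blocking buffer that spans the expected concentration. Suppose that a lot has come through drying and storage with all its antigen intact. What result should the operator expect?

Following the antigen from the patch, 13 µg dissolves to give 13 µg/mL. Some could stay in undissolved gelatin or stick to the tube. However, sucrose and PCPP dissolve readily, a small amount of gelatin disperses in 1 mL, and that gelatin also competes for the plastic. Provided no residue is visible, I would expect minor losses.

After dilution, you have 1.3 µg/mL antigen and 6.25 µg/mL PCPP. The polymer can complex the glycoprotein and is absent from your standards, so it could hide an epitope and make intact antigen read low. To matter, that masking would have to persist for an hour in physiological salt with 20 mg/mL BSA, roughly a 3,000-fold mass excess over PCPP. These complexes are reversible, and a high-affinity antibody should compete well. Free polymer, sucrose and gelatin then leave in the wash, before the detection antibody and substrate arrive. Substantial interference is therefore unlikely.

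You should expect about 1.3 µg/mL in the wells, which is about 13 µg per patch after correcting for dilution, or close to 100% recovery. Ordinary casting and assay variation might move that by roughly 10–20%.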